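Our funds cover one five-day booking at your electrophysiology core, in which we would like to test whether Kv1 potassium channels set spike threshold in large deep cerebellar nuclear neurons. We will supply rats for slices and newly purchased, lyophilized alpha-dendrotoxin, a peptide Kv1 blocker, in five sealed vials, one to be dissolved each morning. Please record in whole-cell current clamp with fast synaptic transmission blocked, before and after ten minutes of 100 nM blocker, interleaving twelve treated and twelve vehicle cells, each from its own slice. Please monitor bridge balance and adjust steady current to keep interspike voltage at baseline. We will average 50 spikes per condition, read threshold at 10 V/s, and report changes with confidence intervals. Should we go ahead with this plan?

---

Will enough blocker reach the neurons? Alpha-dendrotoxin weighs about 7 kDa, so 100 nM is 0.7 µg/ml, and ten minutes at a typical 2 ml per minute delivers 14 µg. Peptides stick to tubing, but thirty square centimetres adsorbing around 0.1 µg each would remove only 3 µg. Even losing half leaves 50 nM, well above the low nanomolar affinity of sensitive Kv1 channels. Diffusion to a cell 50 microns deep, at perhaps 30 square microns per second in tissue, takes a minute or two. Ten minutes should suffice, and a fresh vial daily leaves little time for degradation.

Could threshold move for some other reason? These neurons fire spontaneously, and depolarization between spikes would alter sodium channel availability and hence threshold. Holding interspike voltage at baseline largely removes that route, while synaptic blockade removes fast input from terminals affected by the blocker. What about the electrode? An unnoticed 5 megohm change with 100 pA of steady current produces only 0.5 mV of error, and bridge monitoring should keep it smaller. Drift from dialysis will appear in the interleaved vehicle cells too.

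Is the measurement precise enough? If individual thresholds scatter by 1 mV, averaging 50 reduces that to about 0.15 mV, leaving variation between cells dominant. Assuming the changes scatter by 1.5 mV, twelve cells per group give a standard error near 0.6 mV and a confidence interval of roughly plus or minus 1.3 mV. That would resolve a shift of a few millivolts and put a useful limit on a null result.

Can it fit the booking? Twenty-four cells in five days means about five daily. At roughly an hour each, including changing slices and finding a cell, that leaves a few hours for preparation and failed recordings, which is busy but feasible.

I am reasonably confident that none of these effects is large enough to distort the answer. Go ahead with the experiment as planned.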